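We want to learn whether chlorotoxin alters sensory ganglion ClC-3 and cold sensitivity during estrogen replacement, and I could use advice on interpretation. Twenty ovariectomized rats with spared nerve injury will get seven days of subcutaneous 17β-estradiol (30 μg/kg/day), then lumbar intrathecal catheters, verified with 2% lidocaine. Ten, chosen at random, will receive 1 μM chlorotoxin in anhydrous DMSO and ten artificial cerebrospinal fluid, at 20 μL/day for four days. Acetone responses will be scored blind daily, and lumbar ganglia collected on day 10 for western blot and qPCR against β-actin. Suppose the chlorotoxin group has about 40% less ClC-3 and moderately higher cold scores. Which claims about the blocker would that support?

Let's write down what each group receives. One gets chlorotoxin plus neat DMSO, and the other gets neither. Surgery, estradiol, catheters and lidocaine are shared, but the solvent goes wherever the blocker goes.

Could the solvent be enough to matter? A rat has roughly a few hundred microlitres of cerebrospinal fluid, so 20 µL gives several percent DMSO even after complete mixing, and far more around the lumbar roots at first. Such levels can disturb membranes, alter conduction and injure or inflame nervous tissue, and we repeat the exposure four times. That could plausibly produce both a moderate change in cold scores and a 40% fall in a ganglion protein. Normalising to β-actin can't separate the causes.

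We also can't rely on mechanism to break the tie. Chlorotoxin isn't an established selective ClC-3 blocker, and blocking a transporter needn't reduce its abundance.

So we could say only that chlorotoxin in DMSO lowered ClC-3 and raised cold scores relative to artificial cerebrospinal fluid. No claim about the blocker itself follows, including that it opposes estradiol through ClC-3. Since the peptide is water soluble, we should dissolve it in artificial cerebrospinal fluid so that both groups receive the same vehicle.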